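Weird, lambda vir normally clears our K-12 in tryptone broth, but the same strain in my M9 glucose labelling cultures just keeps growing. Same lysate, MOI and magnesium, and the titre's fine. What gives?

Most likely the glucose is repressing lambda's receptor, LamB. It belongs to the maltose regulon, which needs cAMP-CRP, so glucose-grown cells carry few receptors and adsorb phage poorly. Tryptone broth has no added glucose and allows enough expression for infection.

I'd work through it in this order:

1. Check adsorption. Mix cells from each medium at the same density with phage at an MOI of about 0.01 and 10 mM MgSO4. After 10 to 15 minutes at 37 °C, spin them down and titre the supernatant against a cell-free control. If most phage stays free only with the M9 cells, you have your answer.

2. Change the carbon source. Use M9 with 0.2 to 0.4% maltose, or 0.4% glycerol plus 0.2% maltose, including for the overnight culture, because the receptor takes a few generations to build up. Adding maltose on top of glucose won't induce it well. Infect at an OD600 of about 0.3.

3. If adsorption is good, suspect slower phage growth. Bursts are smaller and later in minimal medium, so the cells can outgrow a low input. Try an MOI of 3 to 5 in early exponential phase and follow the OD for several hours.

4. If that fails too, streak out the M9 culture and spot phage on tryptone lawns of a few colonies. Resistance there points to a mutant or contaminant, so restart from the freezer stock.

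If glucose carries your label, as with carbon-13, unlabelled maltose or glycerol would dilute it. In that case, keep the glucose and try 1 to 5 mM cAMP during growth, or express lamB from a glucose-insensitive promoter. Labelled glycerol alone is another option. It also helps to adsorb the phage to tenfold concentrated cells for 15 to 20 minutes before diluting back into the same medium.

Pilot your choice in unlabelled medium, alongside tryptone and M9 glucose controls, before spending any more label.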